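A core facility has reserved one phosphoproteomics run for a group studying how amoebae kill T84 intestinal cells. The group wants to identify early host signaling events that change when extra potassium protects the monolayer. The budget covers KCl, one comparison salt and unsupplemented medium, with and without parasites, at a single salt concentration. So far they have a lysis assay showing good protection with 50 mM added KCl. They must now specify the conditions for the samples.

**1. Most people would submit 50 mM KCl against 50 mM NaCl. Why might that waste the run?**

NaCl and choline chloride can each block the majority of amoebic killing at that concentration. The group could end up comparing two protected cultures, with the signals of interest cancelling out. They need a dose at which potassium protects substantially more than the control.

**2. How do they find that dose?**

They should first measure each salt's potency in the inexpensive lysis assay.

- Record basal potassium, typically about 5 mM.
- Prepare KCl, NaCl and choline chloride in twofold increments spanning about 1.5 to 50 mM added, plus a zero. Prepare potassium sulfate at half those molarities.
- Apply the salts immediately before the amoebae and measure lysis about an hour later.
- Subtract release in parasite-free wells with the same salt, discard injurious doses and scale killing without added salt to 100%.
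- Fit killing = B + (100 − B)/(1 + (c/IC50)^h). Here c is added cation concentration, B is the lower plateau, IC50 is the midpoint and h is the slope. Report plateaus and confidence intervals.
- Check that each control-to-KCl IC50 ratio reliably exceeds one and that both potassium salts have similar potency.

If so, they should use the most potent control at the dose where its curve lies farthest from KCl's. For curves of similar shape, this is approximately √(IC50 of KCl × IC50 of that control). If the curves never separate, the proposed comparison cannot isolate potassium-selective protection.

**3. What must they verify before interpreting the hits?**

Salts act on both organisms, so they should silence host channels, or pretreat the monolayer with blockers and wash before challenge. They should also confirm that potassium loss comes before lysis. Thallium flux can reveal whether the control salt dampens channel activation too. Evidence for this behavior is limited to immortalized cells and one parasite, so the dose must come from their own T84 curves.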